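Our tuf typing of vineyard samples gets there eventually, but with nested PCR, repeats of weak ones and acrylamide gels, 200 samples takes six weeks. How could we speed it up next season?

Switch to real-time PCR with allele-specific TaqMan probes for tuf-a and tuf-b, for which there is a published assay. It removes the nesting, digestion and gels, and 200 samples in duplicate fit on five plates, so allow one to two weeks once the DNA is ready. Validate it over winter on about 30 typed extracts, including weak ones.

Without a real-time machine, you could still save weeks:

- Run the HpaII digests on 2.5 to 3% agarose beside known controls, keeping acrylamide for ambiguous patterns.
- Work in 96-well plates with a multichannel pipette, and digest the product directly with a fast enzyme. Spin plates before opening and scatter blanks to catch carryover.
- Reduce weak results by sampling veins from several clearly symptomatic leaves in late summer, and testing whether 1:10 dilution relieves inhibition.
- Rerun weak and failed samples once, in a single batch, then record any remaining failures as untyped. Consider switching to fusAF1/tufBR1 then fusAF2/tufBR1 for that run. These recover most standard primer failures in beet but may not in grapevine, so try them on old weak extracts first. The product length differs, so amplify your controls with them too.

If you can afford it, sending plates of nested product for Sanger sequencing is another good route, with results in days. It is the better choice where nettle-associated tuf-b2 or beet-associated tuf-d occurs, because HpaII scores both as ordinary tuf-b and a two-probe assay may too. A separate TaiI digest also identifies tuf-d. Whichever route you take, extract samples as they arrive so that a backlog never builds up.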